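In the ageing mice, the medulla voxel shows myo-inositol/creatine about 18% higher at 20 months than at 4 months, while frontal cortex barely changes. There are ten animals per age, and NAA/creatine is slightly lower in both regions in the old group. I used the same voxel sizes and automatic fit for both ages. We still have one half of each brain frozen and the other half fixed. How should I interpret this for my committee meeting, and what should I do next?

I'd present this as a plausible regional ageing effect, consistent with glial change in the medulla but not yet evidence of gliosis. Myo-inositol is also an osmolyte, so it isn't a specific glial marker. The small NAA/creatine fall could reflect neuronal change or simply higher creatine. Higher creatine would lower myo-inositol/creatine, though, so a shared creatine rise can't explain your medulla result.

Before the meeting, plot individual animals with confidence intervals and test the age by region interaction, with mouse as a random effect. That is the test of whether the regions really differ. If you have water references, check myo-inositol and creatine separately. Also compare linewidth, SNR and voxel placement between ages, since the medulla is hard to shim and broader lines can bias an automatic fit. If the old spectra are broader, broaden the young ones to match and refit to see whether the 18% survives.

Check that the fit includes glycine, which overlaps myo-inositol at 3.56 ppm and is more abundant in medulla than cortex, so it could account for some of the rise. Add it if missing, and fit out to 4.2 ppm, since a true myo-inositol increase should also show at 4.06 ppm.

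Next, stain the fixed halves for GFAP and Iba1, adding NeuN for neuronal density, in regions matching both voxels. Quantify blind, and use chromogenic detection or quench autofluorescence, because lipofuscin is abundant at 20 months.

Use the frozen halves to measure myo-inositol, glycine and creatine per tissue weight by extract NMR or LC-MS. Higher myo-inositol with stronger glial staining would support your interpretation, while a rise without it would point towards osmotic or metabolic change.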